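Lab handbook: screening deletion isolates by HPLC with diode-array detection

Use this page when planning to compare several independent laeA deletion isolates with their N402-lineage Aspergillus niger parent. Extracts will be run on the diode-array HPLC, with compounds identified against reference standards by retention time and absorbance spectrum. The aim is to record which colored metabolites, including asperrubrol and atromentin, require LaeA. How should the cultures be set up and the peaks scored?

The usual choice is yeast extract sucrose (YES) agar for its abundant peaks, but these mutants still make both pigments on it, so dependence can be missed. Changing the detector does not remove a problem that arises in the culture.

1. Grow every isolate and the parent in triplicate on Czapek yeast autolysate (CYA) agar, because the mutants make little or none of either pigment there.
2. Where possible, add YES for compounds made only there, and liquid nitrate minimal medium, which shows the asperrubrol loss but misses atromentin.
3. Incubate plates for seven days at 25 °C in darkness, and take three plugs of about 0.6 cm² each, so that samples are comparable.
4. Extract with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol. Confirm that the parent's peaks are measurable, since otherwise no loss can be scored.
5. Measure harvest pH, which might influence the losses. If strains differ, repeat with buffer before claiming direct regulation.
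6. Calculate isolate-to-parent peak ratios within each medium, because pooling could obscure a loss. Record gains and losses separately for each medium.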